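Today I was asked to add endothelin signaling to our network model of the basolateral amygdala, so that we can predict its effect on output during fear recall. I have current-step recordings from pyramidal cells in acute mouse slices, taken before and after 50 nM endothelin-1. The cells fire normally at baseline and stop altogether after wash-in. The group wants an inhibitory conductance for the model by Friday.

Ordinarily I would fit this silence as the maximal receptor response, but that could build a vascular artifact into every simulation. At 1 nM or more, endothelin-1 constricts slice vessels, recordings destabilize and spikes disappear. Antagonist rescue wouldn't reassure me, because vessels would be protected too.

I'll request new recordings at about 200 pM or less. That limit is only lightly established, so we must confirm unchanged vessels and series resistance within 15% of baseline for 30 minutes. I'll fit only those data, expecting reduced firing in cells that can still spike.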